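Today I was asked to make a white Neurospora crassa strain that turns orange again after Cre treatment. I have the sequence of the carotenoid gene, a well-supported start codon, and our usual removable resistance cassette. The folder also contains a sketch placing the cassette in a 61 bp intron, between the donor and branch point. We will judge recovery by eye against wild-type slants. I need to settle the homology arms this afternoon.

A quick build from that sketch could have me calling pale cultures failed excisions when Cre had worked perfectly. The leftover loxP can impair a gene from within a short intron, even though the splice signals survive. I'll join the arms about 7 bp before the start codon instead, removing no bases and checking that the scar introduces no start codon. The whole cassette should still block colour there, while its remnant may barely matter. Support is thin and other groups' findings vary, so I'll check how soon and how strongly PCR-confirmed excisants colour beside wild type.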